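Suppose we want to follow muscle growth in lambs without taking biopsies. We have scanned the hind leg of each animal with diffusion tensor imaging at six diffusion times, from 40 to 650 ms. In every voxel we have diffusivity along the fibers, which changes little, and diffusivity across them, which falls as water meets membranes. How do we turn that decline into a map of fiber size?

We use the random permeable barrier model, where diameter is 2√(D0·τ)/ζ. Here D0 is free diffusivity, τ the membrane time scale and ζ membrane density. Single voxels fit noisily, so you will want to substitute axial diffusivity for D0. That probably overshoots, and the model explains the extra restriction with smaller, leakier fibers.

So calibrate first. Average radial diffusivity over a large muscle and fit all three parameters. Divide that D0 by mean axial diffusivity beyond 50 ms, then multiply the flock's ratio by each lamb's axial mean to fix its D0. Bound τ around the regional estimates. Healthy human legs suggest 0.9 and 350–750 ms, without histological confirmation, so lambs need their own values.

Now match each voxel against 100 random dictionaries of 1,000 curves, with ζ from 0.1 to 3 and independent noise like your data's, and take the median best match.

Should believable numbers reassure you? No, because random parameters produce those too, so compare the histograms. Refit with D0 shifted ±10%, and rank the animals by diameter. Permeability mostly repeats your D0 and τ bounds.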